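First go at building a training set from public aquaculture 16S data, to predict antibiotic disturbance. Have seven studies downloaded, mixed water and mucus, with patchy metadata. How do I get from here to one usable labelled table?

Start with the metadata, because that decides which studies are usable, then reprocess the raw reads consistently.

- Build one row per biological sample, recording accession, study, tank, species, sample type, primers, drug, dose, route, water exchange and days since first and last dose. Fill gaps from BioSample records, supplements and the authors.
- Label samples as control, baseline, during exposure or post-exposure. Train first on late-exposure samples versus concurrent controls, setting aside recovery, unknown and early low-dose water samples. At low doses, water can take two weeks to shift and resemble controls within a week of washout, while mucus stays altered. Timing varies by system, so call water disturbed only where treated tanks diverge from same-day controls. Keep that label separate from exposure history, and make the check on training data only, or you'll inflate your accuracy.
- Remove primers with cutadapt and run DADA2 separately for each sequencing run. Classify everything against one SILVA release and merge at genus level, or merge ASVs if all reads can be trimmed to the same region.
- Remove chloroplasts, mitochondria and libraries below roughly 5,000 reads. Keep raw counts, then use centred log-ratios for modelling, filtering to about 10% prevalence within training folds.

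Model water and mucus separately at first, as they can respond quite differently. Drop studies without untreated controls from training, since study identity can stand in for the label, and validate by leaving out whole studies. If that performs at chance, estimate effects within each study and look for genera that respond consistently.

Take your best-documented study all the way through first, and check that you recover its published result, which catches swapped labels early.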